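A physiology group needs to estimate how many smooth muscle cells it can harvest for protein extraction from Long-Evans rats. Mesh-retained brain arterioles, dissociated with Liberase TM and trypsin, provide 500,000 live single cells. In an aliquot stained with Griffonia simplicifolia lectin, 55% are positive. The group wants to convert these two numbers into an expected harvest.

Start with what enters the tube. An arteriole contributes smooth muscle, endothelium, associated myeloid cells and some others, so the live total is N = S + E + M + O.

The cytometer records binding, and the reagent determines which term that represents. Mouse brain practice suggests that the lectin count L equals E, placing muscle among the negatives. In this rat digest, however, lectin binds smooth muscle and leaves CD31-positive endothelium unlabelled. Hence L approximates S, and keeping the negatives would discard the intended harvest.

The provisional estimate is therefore 0.55 × 500,000 = 275,000 muscle cells before sorting losses.

Since CD31 identifies E and CD11b identifies M, excluding both refines the estimate:

Smooth muscle (%) = 100 × (lectin-positive, CD31-negative, CD11b-negative cells) / N.

The derivation assumes that lectin and CD31 mark different cells. Evidence for that is sparse and inconsistent across labs, so test an aliquot with lectin-FITC and anti-CD31-PE. Extensive double labelling invalidates the lectin-only estimate. If the populations separate, confirm Acta2 and Myh11 enrichment in the sorted cells.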